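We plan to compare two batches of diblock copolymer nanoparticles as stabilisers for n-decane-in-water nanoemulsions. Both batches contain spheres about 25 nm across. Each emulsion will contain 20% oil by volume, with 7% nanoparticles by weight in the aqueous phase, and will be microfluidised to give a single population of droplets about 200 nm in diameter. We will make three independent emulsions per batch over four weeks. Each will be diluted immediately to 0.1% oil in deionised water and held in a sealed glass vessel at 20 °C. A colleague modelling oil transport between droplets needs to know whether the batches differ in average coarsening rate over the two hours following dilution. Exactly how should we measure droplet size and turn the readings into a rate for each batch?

Dynamic light scattering is the obvious choice for a single population of 200 nm droplets, provided that nothing else controls the signal.

Dilution could shrink droplets by dissolving oil, but decane's solubility is well below one part per million, negligible against 0.1%. Free nanoparticles could lower the apparent size, but 25 nm spheres scatter far more weakly than these droplets. Creaming is negligible at this size over two hours, and sealing limits evaporation. Multiple scattering remains possible, since 0.1% oil can still be turbid.

The conversion to a rate needs more thought. Classical Ostwald ripening makes radius cubed increase linearly with time. Here, however, shrinking droplets compress their particle shells, which may resist further oil loss and slow or arrest growth. A fitted slope could then misrepresent the interval. Because the colleague needs the two-hour average, the difference between endpoints gives the right quantity whatever the curve's shape.

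The plan is therefore to use backscatter dynamic light scattering at 20 °C, holding each diluted emulsion in a sealed glass cuvette. Dilute with water already at 20 °C, start immediately with the same short delay each time, and take three brief readings every ten minutes for two hours with fixed settings. Average each set of Z-average diameters and halve it to obtain the radius. Calculate each emulsion's rate as final radius cubed minus initial radius cubed, divided by elapsed time, in nm³/s.

Report each batch's mean and standard deviation from its three emulsions, together with the difference between batches and its Welch 95% confidence interval. These are apparent coarsening rates based on intensity-weighted hydrodynamic size, and they do not themselves distinguish oil diffusion from coalescence.

This should reliably reveal a large difference, although three replicates may leave a modest one unresolved. Two precautions are worthwhile. Prepare one emulsion from each batch in each session, so that any drift over four weeks affects both, and confirm on a spare sample that further dilution leaves the apparent size unchanged, shortening the optical path if it does not.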